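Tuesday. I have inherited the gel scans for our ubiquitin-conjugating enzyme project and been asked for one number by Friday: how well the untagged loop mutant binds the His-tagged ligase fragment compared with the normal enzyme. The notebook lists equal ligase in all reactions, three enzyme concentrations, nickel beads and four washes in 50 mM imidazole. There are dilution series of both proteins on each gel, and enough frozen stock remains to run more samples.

A quick enzyme-over-ligase ratio could make this mutant look healthier than it is. Four imidazole washes may strip off ligase, and bound enzyme might protect it from that loss. If the normal enzyme keeps more ligase on the beads, I would be dividing away part of its advantage.

So above all I need a ligase-only lane. I cannot predict whether this pair behaves that way, and one gel won't distinguish a trend from sloppy pipetting. I'll set up independent repeats with the same ligase input, beads, washes and loading, adding ligase-free tubes for both enzymes at all three concentrations.

The dilution series will give me pmol. I'll take each ligase-free value away from the corresponding enzyme recovery, then divide mutant by normal at each concentration. Ligase recovery gets a separate graph. I'll also work out the lane-normalized answer to see how far it differs, but will use it only if ligase recovery matches the ligase-only lane throughout.

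Friday's number should state its concentration and be marked semiquantitative. I'll suggest capturing biotinylated enzyme as a cross-check.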